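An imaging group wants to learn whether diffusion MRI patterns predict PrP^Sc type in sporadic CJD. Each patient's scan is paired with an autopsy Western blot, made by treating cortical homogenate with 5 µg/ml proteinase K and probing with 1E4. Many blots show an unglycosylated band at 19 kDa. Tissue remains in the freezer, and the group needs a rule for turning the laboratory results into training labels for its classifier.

Labeling every 19 kDa case as type 2 could teach the classifier that type 1 scans belong to type 2. A sound rule follows from how a band forms.

Proteinase K trims PrP^Sc to a resistant core, about 21 kDa unglycosylated for type 1 and 19 kDa for type 2. One might expect less enzyme to leave only longer pieces. However, a band's intensity depends roughly on the amount of fragment surviving multiplied by how well the antibody detects it. A short, fragile fragment that 1E4 strongly favors could therefore dominate until more enzyme destroys it.

That explanation is unproven, but it fits the behavior: at 5–10 µg/ml, type 1 can show 19 kDa, with 21 kDa dominating only above 25. Mostly protease-sensitive abnormal PrP can show 19 kDa too. Since several sources give one band, the existing blots determine no label. What separates the sources is persistence, which leads to these steps.

1. To measure persistence, expose equal aliquots to 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C.
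2. To reveal antibody preference, probe parallel blots with 1E4 and 3F4.
3. Because the evidence is slight and thresholds may vary, process type 1, type 2 and non-CJD controls alike. Accept only doses giving 21 kDa, 19 kDa and nothing, respectively, normally 50 µg/ml or higher.
4. At those doses, label a lasting 19 kDa band seen by both antibodies as type 2. Label a 21 kDa band as type 1, even if it replaced a smaller one. Flag a possible mixture only when both last.
5. Withhold a label when signal vanishes around 25 µg/ml and 3F4 is blank. Examine such cases for protease-sensitive PrP^Sc, for example by phosphotungstate enrichment with and without digestion against non-CJD tissue. A five-step 1E4 ladder points instead toward variably protease-sensitive prionopathy.

Train the classifier only on labels established this way.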